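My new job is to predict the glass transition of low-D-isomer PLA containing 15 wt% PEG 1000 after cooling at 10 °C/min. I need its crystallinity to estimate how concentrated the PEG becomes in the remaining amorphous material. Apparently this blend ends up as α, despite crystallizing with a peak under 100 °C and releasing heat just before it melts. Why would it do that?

The cause is unsettled. PEG may lower the temperature dividing the two forms, or α may start growing early and simply keep going. The late exotherm likely reflects minor α′ that appears on reheating and then converts. What I can rely on is that cooling gives α, and that I must treat the two scans separately.

Choosing α′ for the cooled material would overstate its crystallinity by about three-tenths of the true value. I would then put too much PEG in the amorphous phase and predict too low a glass transition.

First I need room-temperature diffraction on a cooled, unreheated sample. Its (110)/(200) and (203) positions should match neat PLA crystallized at 140 °C, rather than the α′ made at 85 °C. Then crystallinity X is the cooling heat per gram of PLA, integrated from the melt to T (°C) along the extended melt baseline, divided by 45.7 + 0.74T − 0.0011T² J/g. Assuming all the PEG stays amorphous, I will enter 0.15/(1 − 0.85X) as its weight fraction in my model.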